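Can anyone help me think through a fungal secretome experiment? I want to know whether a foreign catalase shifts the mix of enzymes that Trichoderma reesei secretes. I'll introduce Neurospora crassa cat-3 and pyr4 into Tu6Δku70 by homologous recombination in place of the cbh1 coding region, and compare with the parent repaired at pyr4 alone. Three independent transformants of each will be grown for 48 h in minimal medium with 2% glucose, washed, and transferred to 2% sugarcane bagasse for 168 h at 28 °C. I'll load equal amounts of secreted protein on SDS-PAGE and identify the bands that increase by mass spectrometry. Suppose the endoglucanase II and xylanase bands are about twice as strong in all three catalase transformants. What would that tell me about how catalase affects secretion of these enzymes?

The final number is a band's share of a fixed amount of loaded protein, so it depends on everything else the strain secretes. Following that protein back to its source, the two strains differ in two ways: one gains cat-3, and it also loses cbh1. The control still makes cellobiohydrolase I, normally around half to 60% of the secreted protein under cellulase-inducing conditions.

That loss carries straight through to the gel. Suppose the control secretes 100 units, of which 55 are CBHI and 5 are endoglucanase II. A transformant secreting exactly the same amounts of everything else makes 45 units, and endoglucanase II rises from 5% to 11% of the total. Equal loading makes its band about 2.2 times stronger with no change in its secretion. Xylanase behaves likewise. Secreted catalase would offset this somewhat, but would have to approach CBHI's abundance to cancel it. All three transformants would agree because all share the deletion.

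Between secretion and sampling, some enzyme also stays bound to bagasse. Losing CBHI changes substrate breakdown, inducer release and competition for binding sites, so even amounts per millilitre could shift without any catalase action. Disruption of another gene, such as the beta-glucosidase gene cel3c, is not a serious explanation, since it lies elsewhere and correct replacement at cbh1 leaves it intact.

The twofold increase would therefore say essentially nothing about catalase, because it is about what removing CBHI predicts by itself. The control needed is a strain with cbh1 replaced by pyr4 alone, ideally alongside one expressing catalytically inactive CAT-3 from that locus. Alternatively, cat-3 could go into a neutral site with cbh1 retained. Compare equal supernatant volumes, report total protein and enzyme activities relative to fungal biomass, and confirm catalase activity. Only an increase over the matched control could be credited to catalase.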